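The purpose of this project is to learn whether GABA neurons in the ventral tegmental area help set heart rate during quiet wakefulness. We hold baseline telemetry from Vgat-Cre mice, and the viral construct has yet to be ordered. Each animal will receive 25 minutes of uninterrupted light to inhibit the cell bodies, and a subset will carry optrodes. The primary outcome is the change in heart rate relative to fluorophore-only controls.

Firing that drops at light onset can recover under continued illumination. In these neurons, eArch3.0 can fade within a minute despite its large photocurrents, which could conceal a cardiac effect. We will therefore use eNpHR3.0 at about 10 mW, which can remain effective for half an hour. Because support is limited and varies among laboratories, we will verify persistence before interpreting heart rate. We will compute 100 × light-on firing / state-matched light-off firing, in seconds-long bins for the first minute and minute-long bins afterward, requiring similar suppression early and late.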